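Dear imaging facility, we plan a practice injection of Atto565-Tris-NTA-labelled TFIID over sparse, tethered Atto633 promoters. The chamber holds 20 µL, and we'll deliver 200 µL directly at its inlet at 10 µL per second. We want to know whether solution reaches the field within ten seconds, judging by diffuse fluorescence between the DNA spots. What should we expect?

Your DNA keeps its label during injection, and labels can change what their carriers do. In Toxoplasma, a fluorescent degradation tag on a kinase can itself hamper movement, probably through its size. Here Atto633 may capture the protein's label, making promoters look occupied when they aren't.

To mislead you, however, those events must enter the measurement. You are reading the spaces between templates, and such sparse DNA cannot appreciably drain a flowing solution. Any sticking leaves your answer unchanged, so keep the dye on.

One chamber volume passes every two seconds, so expect fluorescence to rise within a few seconds. Start recording before injection, and time the rise as planned.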